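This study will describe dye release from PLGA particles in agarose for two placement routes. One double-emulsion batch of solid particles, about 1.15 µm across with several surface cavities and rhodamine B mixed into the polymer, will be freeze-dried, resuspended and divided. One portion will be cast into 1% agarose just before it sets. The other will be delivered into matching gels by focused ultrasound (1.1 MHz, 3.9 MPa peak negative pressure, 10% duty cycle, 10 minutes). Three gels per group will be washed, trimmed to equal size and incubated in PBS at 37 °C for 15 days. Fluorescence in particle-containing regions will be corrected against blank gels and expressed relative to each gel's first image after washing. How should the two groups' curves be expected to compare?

Since both portions come from one batch, the comparison turns on whether placement changes the particles in a lasting way. The surface cavities can trap gas after freeze-drying, and at 3.9 MPa you should expect that gas to seed vigorous cavitation. It is fair to ask whether this breaks the particles or strips out their dye.

To change the curves substantially, it would have to fragment much of the dye-bearing polymer or open its interior. Halving particle size, for example, could speed diffusive release roughly fourfold. However, these are solid, micron-sized particles with no thin shell to rupture or liquid core to spill. The bubbles grow out from the cavities and tend to propel such small particles, so some surface damage is more plausible than wholesale breakage. Dye within the polymer also has little opportunity to escape in one minute of total sound exposure, and dilute agarose absorbs too little ultrasound to make sustained softening of the PLGA likely. Surface dye removed during delivery is washed away before your reference image, so it could trim the early burst but would not count as later release.

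The other difference is location, since cast particles are spread through the gel while delivered ones lie along tracks. Free rhodamine crosses a few millimetres of agarose in hours, which is short against 15 days. That could affect the earliest points, particularly after a brief wash, but should not govern the remaining curve. Normalising each gel to its own first image also takes care of differences in the number of particles deposited.

I would expect the two normalised curves to be broadly similar, with a faster early fall followed by a slower decline as dye diffuses out and the PLGA hydrolyses. Starting brightness and distribution may differ considerably, and the ultrasound group may show a slightly smaller initial burst, but I would not expect a major difference in sustained release.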